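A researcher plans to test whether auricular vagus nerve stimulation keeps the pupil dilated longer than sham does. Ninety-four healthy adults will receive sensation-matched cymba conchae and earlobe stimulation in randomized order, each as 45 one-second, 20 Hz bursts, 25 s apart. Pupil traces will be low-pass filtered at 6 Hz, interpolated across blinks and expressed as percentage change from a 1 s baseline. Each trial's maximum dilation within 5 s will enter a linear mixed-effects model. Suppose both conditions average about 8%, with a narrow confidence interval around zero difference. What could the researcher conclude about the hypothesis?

Let's draw two pupil traces that both rise to 8%. One returns to baseline by three seconds, and the other is still raised at eight. When we keep only each maximum, they give the same number, although the second shows exactly what the researcher hypothesized.

Peak scoring suits brief evoked responses with a fixed shape, where a condition simply scales the curve up or down. Height then stands in for the whole response. Here the question is whether the shape changes, so we cannot rely on that property. Could longer dilation raise the peak anyway? It might if extra drive arrived while the sluggish pupil was still widening, but slower recovery after the peak need not change the height at all. With an illustrative decay constant of one second versus three, we would have about 1% versus 4% dilation remaining two seconds after identical peaks. A large effect could therefore be missed, and 94 participants cannot restore information discarded before modelling.

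We should also consider that single-trial maxima include spontaneous pupil fluctuations, which a 6 Hz filter leaves intact. These could supply a fair part of the 8%, so we shouldn't treat it all as evoked dilation.

The researcher can conclude that mean peak dilation within 5 s is similar at the two sites, within the confidence interval. Whether dilation lasts longer remains untested. Fortunately, the continuous recordings should answer that without new participants. We would average each person's traces by condition, extend them to about 15 to 20 s, which the 25 s spacing permits, and compare time to half recovery, supported by mean dilation in a late window fixed beforehand. Slower recovery after cymba stimulation would support the hypothesis, while a narrow interval around zero on that measure would count against it.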